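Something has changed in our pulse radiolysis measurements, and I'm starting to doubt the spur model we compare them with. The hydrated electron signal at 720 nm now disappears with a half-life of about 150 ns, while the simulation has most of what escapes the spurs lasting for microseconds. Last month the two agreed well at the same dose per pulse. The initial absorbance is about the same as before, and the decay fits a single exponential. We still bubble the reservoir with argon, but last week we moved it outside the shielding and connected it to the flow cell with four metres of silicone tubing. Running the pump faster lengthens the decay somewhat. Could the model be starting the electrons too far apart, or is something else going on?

Your sample is almost certainly picking up oxygen through the silicone tubing, which is very permeable to gases. A 150 ns half-life corresponds to a rate of 4.6 × 10⁶ s⁻¹. With a rate constant of 1.9 × 10¹⁰ M⁻¹ s⁻¹, that implies about 0.24 mM oxygen, close to air saturation. Faster pumping helps because the water spends less time in the line.

Leave the model alone. Starting the electrons too far apart would change the fraction escaping the spurs, but could not explain a new exponential decay since last month.

The quickest check is to measure the same solution in a sealed cell, bubbled directly with argon for 20 to 30 minutes, at the same dose per pulse. If the microsecond lifetime returns, replace the line with stainless steel, or PEEK away from the beam. Avoid PTFE and FEP, which also pass oxygen. If the pump is peristaltic, use a short piece of low-permeability tubing such as Norprene in its head, or drive the flow with slight argon overpressure. Purge the reservoir for 30 to 60 minutes and flush several line volumes before measuring. For a half-life of 5 µs you need oxygen below about 7 µM, and preferably nearer 1 µM.

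If the decay stays fast with the new line, look for air entering at fittings on the suction side of the pump. If even the sealed sample decays quickly, check the argon supply and its tubing, then try fresh ultrapure water in clean glassware, in case the move introduced a contaminant.

Once it is fixed, record the electron half-life in pure water at a fixed low dose each morning as an oxygen check, and repeat any measurements made since the move.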